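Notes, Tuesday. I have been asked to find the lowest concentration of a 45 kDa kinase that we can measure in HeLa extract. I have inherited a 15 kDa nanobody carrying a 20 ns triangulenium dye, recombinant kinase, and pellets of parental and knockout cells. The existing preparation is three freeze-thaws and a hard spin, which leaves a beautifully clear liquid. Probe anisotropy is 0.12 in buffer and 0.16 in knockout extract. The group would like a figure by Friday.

Why would the probe slow down without its target? Spinning removes debris but leaves dissolved DNA and RNA, which could thicken the sample or bind my cationic dye. From r = 0.4/(1 + τ/θ), raising the rotational correlation time from 9 to 13.5 ns would explain everything. Subtracting that offset would leave me with a narrowed window, so digestion comes before optics or any detection limit.

I will freeze-thaw 50 million cells per mL in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free inhibitors. Then I will give it Benzonase for 90 minutes at 37 °C and spin cold at 20,000 × g for 20 minutes.

I need an irrelevant nanobody with the same dye, read in buffer, digested extract and extract warmed without enzyme. I will increase digestion until its reading levels off, and blot for intact, soluble kinase. Viscosity is only a suspected mechanism, so I will call any drop nuclease-sensitive background.

Then I can spike digested knockout extract, subtract the control readings, and report 3.3 times the blank standard deviation divided by the slope.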